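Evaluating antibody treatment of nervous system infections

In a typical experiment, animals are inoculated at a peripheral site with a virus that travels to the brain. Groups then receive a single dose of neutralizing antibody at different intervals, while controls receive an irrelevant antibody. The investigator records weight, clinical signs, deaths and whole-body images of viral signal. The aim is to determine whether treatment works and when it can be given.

Observe all survivors for months. Neutralization may merely delay disease, even in immunocompetent animals, and lasting control can require host immunity. Virus can resurge two to three weeks after treatment and kill more than two months after inoculation. Neither clear early images nor outliving controls therefore establishes survival.

Throughout observation, image the inoculation site, spine and brain. Rising brain signal can precede illness by days. Measure the antibody's half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life), remembering that rebound can occur with a third to a half still present.

Two comparison groups help explain the outcome. Treated animals without adaptive immunity show the delay that antibody provides, and similar rebound timing in intact animals suggests failed host control. An equally neutralizing antibody with disabled Fc functions shows how much protection needs more than neutralization. At the end, test apparent cures by quantitative RT-PCR.

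Analyze each treatment interval separately. Earlier dosing usually protects mice better, and support for exceptions is slight. Findings vary among laboratories, however, so verify timing and durability with your own virus, antibody and dose.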